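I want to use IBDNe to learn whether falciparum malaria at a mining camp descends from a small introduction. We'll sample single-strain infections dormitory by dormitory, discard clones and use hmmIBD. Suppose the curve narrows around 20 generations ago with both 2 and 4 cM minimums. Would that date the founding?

Best answer: Both of your analyses keep the most closely related pairs. Agreement between two filters says little about observations that pass both, and those observations can deform a fitted timeline far from their true age.

Dormitory mates may carry sibling parasites, whose long segments easily clear 4 cM. In simulations, segments from ancestors less than 1.5 generations ago explain part of a dip near generation 20. You could thus mistake present-day transmission for a founding event, although findings across labs are mixed and a real bottleneck remains possible.

Check by simulating a matched population with no founding event, then seeing whether a dip appears and shrinks when those young segments are removed. You can't identify them directly in camp samples, so prune by genome fraction shared, at thresholds reaching 0.25, and calibrate this untested proxy in the simulation. Use 2 cM, which gives better older estimates. Even if the narrowing persists, assign a founding date only with outside evidence, such as case records.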